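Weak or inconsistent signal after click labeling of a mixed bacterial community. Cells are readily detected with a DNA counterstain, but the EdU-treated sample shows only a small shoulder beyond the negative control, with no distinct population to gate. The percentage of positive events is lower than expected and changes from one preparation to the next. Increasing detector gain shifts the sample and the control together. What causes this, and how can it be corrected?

The likeliest cause is too little EdU incorporation, followed by an inefficient click reaction. Gain amplifies signal and background together, so it cannot improve separation.

The quickest way to distinguish the causes is to process an exponentially growing, EdU-labeled E. coli culture known to label well, both alone and spiked into the fixed community, alongside clicked no-EdU controls. If it is bright in both, the problem is community labeling or permeability. If it is dim in both, suspect the reagents or processing. If it is dim only when spiked, the sample is inhibiting the reaction.

- Low incorporation is common in starved, frozen or oxygen-exposed cells. Use fresh material, with pre-reduced medium for anaerobes, and compare 10, 30 and 100 µM EdU for one to four hours. Limit yeast extract and other sources of competing thymidine. Check counts too, since high doses can inhibit growth.
- The medium may not support replication. Mouse fecal bacteria barely label in diluted fecal supernatant alone, so start with a 1:1 mix with reduced BHI for three hours, alongside a pure-broth control. If only that control labels, suspect the medium. For other material, compare 0, 25, 50, 75 and 100% of a suitable broth and use the least that labels about as well as pure broth. The result then reflects replication potential in that medium.
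- Weak click chemistry usually comes from oxidized ascorbate or residual chelators. Wash in PBS without EDTA or sodium azide, make the ascorbate fresh, add it last, and use the mix within 15 minutes. Typical conditions are 1 mM copper sulfate with THPTA, 10 mM ascorbate and 2 to 5 µM dye azide for 30 minutes in the dark.
- Poor permeabilization mainly affects Gram-positive cells. After formaldehyde fixation, try 50% ethanol, then a brief lysozyme treatment if necessary, watching for cell loss.
- High background can bury a real signal. If the clicked no-EdU control is much brighter than unclicked cells, reduce the dye, add washes with 1% BSA and remove debris.

For consistency, keep cell input constant, gate on DNA-positive events, and set the threshold at about 0.1% positive in each batch's no-EdU control. Freezing aliquots of the fixed positive control lets you check every run.

If only a shoulder remains, try a picolyl azide dye. Some taxa lack the uptake or thymidine kinase needed for EdU labeling, and for those, BONCAT with HPG is a useful fallback, though it measures protein synthesis.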